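A small spacer in a guide RNA makes a prime editor less likely to copy unwanted sequence into zebrafish DNA. Exact insertions then form a larger share of all edits, yet their number doesn't detectably grow. Anyone planning animal numbers from that share would be too optimistic.

I also read about mouse ears given ultraviolet light on one side. Deep pigment increases there but, for reasons unknown, decreases on the other side, so using that side as the control overstates tanning. My note on both is that the baseline of a comparison needs measuring in its own right.

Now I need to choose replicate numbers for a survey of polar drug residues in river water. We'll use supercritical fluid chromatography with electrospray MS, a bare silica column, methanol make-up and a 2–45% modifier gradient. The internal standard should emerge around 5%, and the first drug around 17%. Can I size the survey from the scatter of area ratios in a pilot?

That scatter will include whatever happens only to the reference, which is measured well apart from the drugs. It occupies the position of the edit total or the shaded skin, although I would expect random error here where those give bias. In metabolite work, peaks eluting in mostly CO2 can have erratic areas despite make-up flow and constant retention, probably owing to spray pulsing. I can only suspect the same of our column and interface. If it happens, I'll mistake instrument noise for river variability and collect needless bottles.

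Before the pilot, then, I'll try starting at 13%, a few points under the first drug. Six injections of one spiked extract at each start should reveal whether the standard's raw area settles down. The drugs must remain separated, and if the standard loses retention or still worsens the ratios, I'll use a labelled drug eluting among them. Then I'll run the pilot and calculate replicates with the chosen gradient.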